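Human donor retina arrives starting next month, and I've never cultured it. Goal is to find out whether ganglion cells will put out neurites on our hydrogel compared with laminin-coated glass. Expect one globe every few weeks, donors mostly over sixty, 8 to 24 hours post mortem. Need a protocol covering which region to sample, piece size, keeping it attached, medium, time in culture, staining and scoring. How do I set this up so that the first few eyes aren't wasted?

Use the first two eyes to establish growth on laminin before judging the gel. Aged human ganglion cells grow sparsely, so rehearse on pig eyes and request the shortest delays, with globes chilled and no retinal disease or glaucoma. Arrange ethics and biosafety approval now.

1. Cut 12 to 18 punches, 1.5 to 2 mm across, from a ring about 4 to 8 mm from the fovea. Remove vitreous thoroughly, since it prevents attachment.
2. Place them ganglion side down on poly-D-lysine (100 µg/mL) plus laminin (10 to 20 µg/mL). Later, split neighboring punches between glass, gel and laminin-coated gel.
3. Hold them under a lightly weighted membrane, barely covered with medium, undisturbed for 72 hours.
4. Use Neurobasal-A with B27, N2, GlutaMAX, antibiotics, BDNF (50 ng/mL), CNTF (10 ng/mL) and forskolin (5 µM), at 37°C in 5% CO2. Change half every two to three days.
5. Culture for 14 days, extending to 21 if growth is just starting.
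6. Fix in 4% paraformaldehyde for an hour. Stain for βIII-tubulin, GFAP and RBPMS, using far red for neurites to limit lipofuscin interference.
7. Score attachment, the fraction with GFAP-negative neurites beyond 100 µm, and neurite counts, blinded and compared within donors.

Fix one punch on arrival and culture another ganglion side up on an insert. If nothing grows, these help separate poor tissue from failed attachment. If only attachment fails, try a thin Matrigel overlay.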